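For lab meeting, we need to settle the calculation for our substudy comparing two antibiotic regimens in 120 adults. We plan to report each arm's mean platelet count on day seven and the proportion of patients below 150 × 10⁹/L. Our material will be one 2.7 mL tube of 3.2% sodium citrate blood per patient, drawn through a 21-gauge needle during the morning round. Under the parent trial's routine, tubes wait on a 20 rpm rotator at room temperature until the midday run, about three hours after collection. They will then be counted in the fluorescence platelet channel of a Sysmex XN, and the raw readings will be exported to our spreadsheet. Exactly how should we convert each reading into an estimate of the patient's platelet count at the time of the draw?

What does dilution alone require? A standard tube combines 2.7 mL of blood with 0.3 mL of citrate, so the factor is 3.0/2.7 = 1.11. Haematocrit doesn't enter, because the count is per volume of whole blood.

Does that recover the count at the draw? Only if the platelets remain separately countable. A 21-gauge needle is unlikely to cause trouble, and rotation prevents settling. However, citrate leaves more free calcium than EDTA, and platelets can progressively clump in it. Three hours at 20 rpm means 180 × 20 = 3,600 turns, so I see a real risk of loss before counting.

Won't the fluorescence channel cope? It distinguishes platelets from fragments well, but cannot count the individuals within a clump.

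Would a plausible loss matter? If I assume 10%, a true count of 160 becomes 160 × 0.9 = 144 after dilution correction, crossing the threshold. At an assumed 2%, it becomes 160 × 0.98 = 157 and doesn't. The answer therefore turns on a loss we haven't measured.

Would it cancel between arms? A shared proportional loss would preserve the ratio of means, but bias both reported means and both proportions. The antibiotics might also affect clumping differently.

So what would I adopt? I would multiply each reading by a measured factor, since these facts cannot supply an exact one. In about twenty patients spanning both arms, I would collect an additional EDTA tube at the same draw, count it promptly, and leave the citrate tube to its usual routine. The geometric mean of the EDTA-to-raw-citrate ratios is the multiplier, and it already includes dilution.

I expect it to exceed 1.11, with moderate confidence, but cannot say by how much. If the ratios vary widely or differ by arm, no single conversion will serve, and we should use prompt EDTA counts for everyone.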